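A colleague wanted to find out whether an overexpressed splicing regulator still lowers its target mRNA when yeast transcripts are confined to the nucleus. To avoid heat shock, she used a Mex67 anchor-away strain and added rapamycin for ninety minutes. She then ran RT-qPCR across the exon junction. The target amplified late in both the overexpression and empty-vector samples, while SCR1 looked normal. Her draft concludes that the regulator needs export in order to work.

These samples cannot support that conclusion. A control near the detection limit leaves no room to see repression. Anchor-away avoids heat but still traps mRNA where the nuclear exosome can degrade it, so the block alone may have removed the target.

She should delete RRP6 in the anchor-away strain and repeat the comparison, keeping the parent strain and untreated cultures as controls. An empty-vector time course should set the harvest at the earliest point when old cytoplasmic mRNA has mostly decayed and enough spliced RNA remains to measure a severalfold fall.

She can then normalise spliced RNA to SCR1 to obtain S, and calculate 1 − S(regulator)/S(empty vector) for the same strain and treatment time. Repression before rapamycin provides the baseline.

Applying this to anchor-away is an inference from limited mex67-5 evidence, and labs have had mixed results. She should confirm nuclear retention by in situ hybridisation, then check that the deletion raises the control signal and the regulator lowers it. If the control stays low, another nuclease such as Rat1 may dominate, and a negative result remains uninformative.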